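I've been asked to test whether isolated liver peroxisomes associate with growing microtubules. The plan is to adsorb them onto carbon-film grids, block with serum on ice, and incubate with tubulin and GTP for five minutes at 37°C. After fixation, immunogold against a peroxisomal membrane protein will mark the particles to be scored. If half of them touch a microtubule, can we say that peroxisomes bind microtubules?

Most people would ask about contaminating organelles, but scoring only gold-marked particles deals with that. I'm less comfortable that the support is made passive under one condition and used under another. A solid has so many weak binding sites that, if left uncovered, they can rival a specific partner, and whatever they catch gets counted. Force assays meet this with blocked beads that grip a filament once and never again, probably through merely adsorbed protein that then pulls off. Counting those beads overstates how many are properly active.

In my case, the carbon could hold microtubules that happen to lie against peroxisomes. The contact fraction would be too high, and even one half might describe organelles with no affinity at all.

Formvar film blocked only on ice can remain sticky for microtubules at 37°C, and the remedy there is to block again at the assay temperature. For carbon this is just a suspicion, so I'll compare sample-free grids left unblocked, blocked cold, or blocked cold and then for 15 minutes at 37°C in 10% goat serum with protease inhibitors. The first should confirm polymerization and the last should be nearly bare. If so, I'll give the samples both blocks before tubulin, and claim association only above the contact rate of similarly sized, identically blocked latex beads.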